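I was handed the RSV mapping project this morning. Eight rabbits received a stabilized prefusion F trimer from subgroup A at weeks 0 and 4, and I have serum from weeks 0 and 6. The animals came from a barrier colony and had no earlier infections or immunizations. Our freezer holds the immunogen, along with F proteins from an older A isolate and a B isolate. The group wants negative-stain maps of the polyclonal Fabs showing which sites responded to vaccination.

I should map both bleeds on the immunogen alone and leave the other two proteins in the freezer.

The reason I would consider them is recall. In someone who has already met a related F protein, a vaccine can activate old memory B cells through avidity, even though their individual Fabs hold the vaccine antigen poorly. Those Fabs may be missing from the purified complexes yet visible on an older strain. With adult human sera, I would therefore run both time points separately on the immunogen and on strains from the donors' past. These rabbits, though, had no earlier infections or immunizations. The only F they know is the one we injected, and the second dose recalled cells primed by that same protein. There is no older priming antigen for me to represent.

That leaves sixteen complexes, which I will handle as follows.

1. I will check that the immunogen is still a well-formed prefusion trimer, then purify and digest IgG from each bleed. Week 0 stays in as my control for background binding.

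2. For each sample, I will mix about 500 µg of Fab/Fc digest with 10 µg of F and leave it for 16–20 hours at room temperature.

3. I will isolate the complexes by size exclusion and stain them straight away at about 20 µg/mL. Fabs keep dissociating while fractions wait, so I need the same delay every time.

4. I will collect 100,000–400,000 particles per complex, judge occupancy from side views, and use three-dimensional classification to pull apart neighboring sites.

5. For each rabbit, I will list the sites that appeared or grew between weeks 0 and 6.

When I write this up, I must not present particle counts as titers, because affinity affects them too. A rare or fast-dissociating antibody could still escape me, so I will call empty sites undetected. The other F proteins can wait until someone asks about cross-reactivity.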